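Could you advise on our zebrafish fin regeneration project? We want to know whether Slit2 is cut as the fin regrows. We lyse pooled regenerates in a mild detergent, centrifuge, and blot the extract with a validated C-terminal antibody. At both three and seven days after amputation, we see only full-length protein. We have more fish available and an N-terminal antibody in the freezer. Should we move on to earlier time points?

Blots like yours arise when a protein stays intact, but also when it is cut and a fragment fails to dissolve. Centrifugation removes that fragment while soluble precursor still gives a strong band, so your blot cannot yet measure cleavage.

Even in fly embryos, results are mixed and nobody knows why. Slit's C-terminal piece can appear readily around 80 kDa, or emerge around 40 kDa after collagenase. Neither pattern is guaranteed in fish, so test your tissue before adding time points.

1. Thaw the N-terminal antibody first. A specific fragment indicates cutting even without its partner.
2. Inspect the whole C-terminal lane, including both fly sizes and your predicted size.
3. Extract the detergent pellet in hot SDS and blot it.
4. Gently dissociate fresh regenerates, keeping the medium for blotting. Incubate the washed cells with and without type VII collagenase, starting from the fly conditions of roughly 1 mg/mL for 20 minutes at room temperature. Spin, then blot supernatants and lysed pellets.
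5. Expose soluble full-length Slit2 to collagenase to check that the enzyme doesn't make the fragment.

Release only after digestion would suggest matrix retention, without showing how much is retained or excluding degradation.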